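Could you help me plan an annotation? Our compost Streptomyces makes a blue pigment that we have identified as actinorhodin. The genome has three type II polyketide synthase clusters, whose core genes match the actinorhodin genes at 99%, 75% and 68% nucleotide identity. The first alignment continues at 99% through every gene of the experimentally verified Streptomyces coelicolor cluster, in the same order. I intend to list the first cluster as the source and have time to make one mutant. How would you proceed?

Go ahead with the first cluster. Ranking by similarity becomes unreliable when several candidates match a few core genes at moderate identity, because those scores reflect ancestry more than the final product. A weaker match holding the right tailoring genes can then be the producer. Your match is nearly identical across an entire verified cluster, tailoring genes included, so the usual reading is well supported.

Begin by checking that the reading frames are intact. Annotate the locus as the actinorhodin cluster, and record the reference, identity and coverage as your evidence. List the other two as type II clusters with unassigned products. Nothing here suggests that either supplies part of the pigment.

For your mutant, make an in-frame deletion of the first cluster's ketosynthase. Grow it beside the parent on a medium that supports pigment production, and compare extracts by LC-MS. Labs have had mixed success predicting products from sequence in general, so this is a useful check in your own isolate. Actinorhodin should disappear and return when you supply an intact copy of the gene.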